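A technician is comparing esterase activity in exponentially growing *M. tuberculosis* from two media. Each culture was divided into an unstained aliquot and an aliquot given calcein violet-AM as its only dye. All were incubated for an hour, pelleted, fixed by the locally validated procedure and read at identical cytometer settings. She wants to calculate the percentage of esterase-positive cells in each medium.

The standard approach places a threshold at the upper edge of the unstained population. It has a flaw when Sytox green is in the tube, because intact cells pick up green background that unstained cells lack. A Sytox line drawn that way can split the live cluster, making a culture that should be about 90–95% calcein-only look much poorer, and fixation is easily blamed. Here calcein is the only dye. There is no Sytox boundary to misplace, and the standard threshold is appropriate.

To see why, write an unstained cell's violet signal as its autofluorescence, A. A cell that cleaves the dye emits A + C, where C is retained calcein. The question is whether C is detectable, and the unstained aliquot supplies the distribution of A needed to answer it. Since both aliquots were fixed alike, any effect of formaldehyde on A is already represented.

1. Select bacterial events with the same scatter gate in both aliquots, so that the populations are comparable.
2. Display the signal excited at 405 nm and collected through the 450/50 filter.
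3. For each medium, place the threshold at the upper edge of its own unstained population, with over 95% of events below it. Separate blanks allow for differences in autofluorescence.
4. Apply that threshold unchanged to the matching stained aliquot.
5. Calculate the percentage positive as 100 × events above threshold ÷ all bacterial events.
6. Repeat with independent cultures before interpreting a difference between media.

The calculation needs no correction for loading or fixation, since calcein enters well and survives formaldehyde. Slower growth can reduce its brightness, so the technician should record doubling times and median intensities too. She can then report the percentages as measured, describing them as esterase activity. Any claim about regrowth would require colony counts.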